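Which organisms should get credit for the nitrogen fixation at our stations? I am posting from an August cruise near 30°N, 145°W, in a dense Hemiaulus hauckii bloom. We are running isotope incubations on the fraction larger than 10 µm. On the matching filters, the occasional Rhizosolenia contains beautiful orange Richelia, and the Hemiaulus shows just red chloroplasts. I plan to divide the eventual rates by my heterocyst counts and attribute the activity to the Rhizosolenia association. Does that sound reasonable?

Look inside living H. hauckii before you leave the bloom, because your denominator may omit most of the Richelia. In this region its symbionts can fluoresce only red, and optical interference from the filter hides them even when almost every host carries them. Richelia in Rhizosolenia stays orange, so seeing it does not validate the Hemiaulus zero.

1. Keep your filters of known bottle volume for counting hosts by species and orange heterocysts in Rhizosolenia.
2. Make a gentle net tow at every station and mount the live material in seawater on glass. Do not rely on preserved samples working later.
3. Choose H. hauckii cells from many chains and count them. Then press the coverslip to crush them slightly and tease out the contents. This step matters because only some intact cells reveal their symbionts.
4. Use epifluorescence optics that transmit red. A trichome with a terminal heterocyst makes a host positive, whether it is red or orange. Note colour and heterocyst number. Call a cell negative only once its contents are dispersed, and list unreadable cells separately.
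5. Divide positives by cells scored to get prevalence. Multiply bottle hosts per litre by prevalence and by mean heterocysts per positive host, then add the Rhizosolenia heterocysts per litre.

Near-total occupancy and roughly two heterocysts per cell would be plausible, but use your own ratios. Estimate uncertainty among chains and tows, and state that you assume the ratios are constant with depth. The evidence comes from field observations in one region, so compare filters, intact cells on glass and crushed cells now and in each new water mass.

H. hauckii may turn out to hold most of the heterocysts. Presence does not establish activity, however. Your quotient is only a pooled average that assumes no other large fixers contribute, and crediting either association requires its own rate measurement.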